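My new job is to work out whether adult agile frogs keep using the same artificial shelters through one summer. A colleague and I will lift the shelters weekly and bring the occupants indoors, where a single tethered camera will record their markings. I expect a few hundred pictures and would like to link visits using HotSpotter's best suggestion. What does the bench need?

I need a plain basin of shallow, clean water. Frogs held submerged get the right match first nearly every time, whereas dry holding or loose swimming would make more returning residents look like strangers. The water probably suppresses misleading shadows on the skin. A repeated posture keeps the leg markings comparable, so my colleague must hold each frog by its ankles, back uppermost, and ease the hind legs backwards identically each week. I will photograph every occupant that way during a brief dip, away from direct light.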